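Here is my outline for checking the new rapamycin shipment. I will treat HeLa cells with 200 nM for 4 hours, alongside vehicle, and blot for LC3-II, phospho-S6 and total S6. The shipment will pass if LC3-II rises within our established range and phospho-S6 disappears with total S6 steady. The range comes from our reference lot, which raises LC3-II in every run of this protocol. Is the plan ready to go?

The amount of LC3-II reflects both its production and its destruction, so the direction an mTOR inhibitor moves it has to be known for the conditions in use. Requiring a rise goes wrong where active drug lowers the signal, as 40 µM temsirolimus does in RCC4 cells at 9–16 hours.

Your outline already settles the direction. The reference lot reproducibly raises LC3-II in the same cells, at the same dose and after the same interval. Whatever accounts for the fall in RCC4 cells, an equivalent shipment of rapamycin should do what your reference does. There is no reason to widen the rule to admit a decrease, or to add a flux experiment to this check.

The S6 blots provide the confirmation of mTOR inhibition, and your protocol contains no chloroquine to interfere with them. Run the plan as written. Accept the shipment if LC3-II rises within the established range and phospho-S6 is lost with total S6 unchanged, and hold it back if it misses either requirement.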